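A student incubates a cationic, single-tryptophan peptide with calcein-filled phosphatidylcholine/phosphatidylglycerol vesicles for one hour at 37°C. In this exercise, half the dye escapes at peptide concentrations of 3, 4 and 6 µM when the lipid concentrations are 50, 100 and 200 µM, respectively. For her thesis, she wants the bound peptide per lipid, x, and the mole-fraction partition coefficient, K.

**1. Does her perfectly straight dose-versus-lipid line establish binding?**

No. Fitting P = x(L + W/K), with total peptide P, lipid L and W = 55.3 M, gives x = 0.02 and K ≈ 550,000. Both are apparent. Leakage can yield coefficients severalfold above tryptophan values, possibly because it also reflects insertion and defect formation. How widely this holds is uncertain, so she must measure free peptide.

**2. How should she measure it?**

She should repeat the incubations without calcein, excite at 280 nm while stirring, and subtract vesicle blanks from the emission spectra. She then fits two log-normal bands, fixing the free band's position and width from a peptide-only reference and letting the bound band vary. Free peptide F is the reference concentration times the sample-to-reference ratio of free-band amplitudes.

**3. Suppose F were 3 µM at P = 4 µM and L = 100 µM. What would follow?**

She would obtain x = (P − F)/L = 0.01 and K = xW/F ≈ 180,000. Her other conditions need their own spectra, because K can change non-monotonically with either concentration.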